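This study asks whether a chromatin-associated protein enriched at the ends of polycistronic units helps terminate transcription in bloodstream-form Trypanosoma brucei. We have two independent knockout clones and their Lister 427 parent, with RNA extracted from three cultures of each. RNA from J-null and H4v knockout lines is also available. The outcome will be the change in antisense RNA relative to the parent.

Most investigators would begin with rRNA depletion alone, expecting it to capture everything. However, its antisense baseline is around 10 to 100 times that of poly(A) selection. It detects the unit-wide rise of up to about twofold after H4v loss but misses the local peaks after J loss, probably through dilution. Our knockout could resemble either.

Every RNA sample will therefore yield two stranded libraries, one oligo(dT)-selected and one depleted and random-primed. The J-null line will be the positive control for the former, and the H4v knockout for the latter. Because the expected magnitudes rest on limited evidence, we will measure the parental baseline in both.

Strand-specific counts in 5 kb windows, stepped by 1 kb, will be normalized per million mapped reads, never to total antisense. Knockout-to-parent ratios will be calculated within preparations and plotted against unit boundaries, with sense coverage checked for stability. Termination-site peaks and whole-unit increases will be separate endpoints, reported by RNA fraction.

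A negative conclusion requires flat profiles and working controls in both preparations. Positive findings will prompt nascent RNA measurements.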